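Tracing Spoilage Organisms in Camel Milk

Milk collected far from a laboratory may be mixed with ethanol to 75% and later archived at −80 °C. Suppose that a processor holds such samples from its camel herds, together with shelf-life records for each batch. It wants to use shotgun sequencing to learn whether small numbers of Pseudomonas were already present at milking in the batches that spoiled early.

Total extraction yields mostly camel DNA, so begin with selective host lysis, which can still work after ethanol storage. Centrifuge 4 mL at 16,000 × g, remove all liquid, resuspend in 200 µL of PBS, and complete HostZERO depletion before bead beating.

Ethanol tolerance is unconfirmed for Pseudomonas. Compare depleted and untreated portions of both unspiked milk and milk spiked before preservation, adopting depletion if target reads per million rise well clear of background. Always sequence each kit's blank, because Pseudomonadaceae DNA in reagents can imitate successful enrichment.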